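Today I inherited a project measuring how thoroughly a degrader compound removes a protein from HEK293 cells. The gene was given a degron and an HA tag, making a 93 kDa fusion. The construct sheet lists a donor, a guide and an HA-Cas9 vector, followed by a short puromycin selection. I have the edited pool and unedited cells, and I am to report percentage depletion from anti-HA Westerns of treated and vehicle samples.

Above all, I need a lane of cells expressing this same Cas9 with no other HA-tagged protein, and I must see full-length Cas9 in it. Without that band, the lane tells me nothing about fragments. Unedited cells cannot do this job, because anything derived from Cas9 would look specific beside them.

My concern comes from Plasmodium, where pDC2-encoded 3xHA-Cas9 can linger and run at about 168 kDa, with a presumed breakdown product around 95 kDa. Support for that is slim, and my control will show whether anything similar happens here. Such a product would survive the compound and make thorough degradation look partial.

So I will load unedited cells, the Cas9 control, and both treatments of the pool, run the gel well out, and leave the membrane whole. I will measure the band absent from both controls and leave out shared bands that ignore treatment. Anti-Cas9 and plasmid PCR will help, although the antibody could miss a fragment. If I cannot separate the bands, I will quantify with an antibody against the target itself.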